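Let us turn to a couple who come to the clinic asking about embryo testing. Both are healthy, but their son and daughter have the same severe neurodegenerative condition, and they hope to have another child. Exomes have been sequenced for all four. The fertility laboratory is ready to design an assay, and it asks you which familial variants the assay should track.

That assay depends on your finding both alleles. If you insist on a call from each parent, one overlooked carrier erases the gene, and the couple gets no test. So first collect every gene, familiar or not, where both children share two rare heterozygous variants. Bring in the parents afterward, for ranking and phase. When neither has a call, look at their reads, especially beside a repeat, where a carrier can be labeled homozygous reference. Reads like the children's argue for keeping the pair. Confirm segregation by Sanger sequencing and establish pathogenicity before anyone tests an embryo.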